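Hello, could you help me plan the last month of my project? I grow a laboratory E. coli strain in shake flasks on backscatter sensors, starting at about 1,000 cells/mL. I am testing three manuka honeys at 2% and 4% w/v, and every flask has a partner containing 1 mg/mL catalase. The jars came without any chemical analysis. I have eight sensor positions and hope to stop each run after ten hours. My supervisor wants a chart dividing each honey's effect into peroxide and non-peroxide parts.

Your most important addition is a methylglyoxal (MGO) control. Manuka contains MGO, and catalase can partly relieve its inhibition, so your paired flasks could exaggerate peroxide.

1. Have the MGO measured and match it in artificial honey, or bracket it with 200, 600 and 1,500 mg/kg.
2. Fill your eight positions with honey, MGO control, sugar alone and broth, each with and without catalase. Keep dilutions identical and replicate the runs.
3. Record for 24 hours. These doses mainly lengthen lag, which a ten-hour run could mistake for complete inhibition.
4. Find when backscatter reaches 10% of the untreated maximum after blank correction. Subtract the corresponding broth time to obtain each delay, excluding flasks that never cross.
5. Let P be the delay catalase removes from honey, and R the delay it removes from the MGO control. Chart peroxide's share as roughly (P − R) to P, divided by honey's delay without catalase.

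Claim a peroxide contribution only if P exceeds R beyond replicate error. The evidence is thin and this adjustment is unvalidated, so confirm with a direct peroxide assay.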